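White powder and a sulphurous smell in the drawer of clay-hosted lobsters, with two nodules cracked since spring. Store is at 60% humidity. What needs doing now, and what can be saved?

This is almost certainly pyrite decay, and 60% humidity will keep it going. Today, photograph the lobsters and seal them in airtight boxes with dry silica gel, aiming for about 30%. Dry sound clay blocks gradually to around 40%, since they can crack.

Wear gloves, goggles and a mask, and brush off the acidic powder under extraction. Never wash them. Copy the labels, replace the trays and check neighbouring drawers.

Next, have affected pieces neutralised with ammonia vapour over PEG 400 in a fume hood, which suits clay better than immersion. Store them in barrier film with oxygen scavengers.

Lightly powdered specimens should survive, and the cracked nodules can probably be rejoined with Paraloid B-72 after treatment if still firm. Detail already turned to powder is lost, so prioritise important specimens just starting to decay.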